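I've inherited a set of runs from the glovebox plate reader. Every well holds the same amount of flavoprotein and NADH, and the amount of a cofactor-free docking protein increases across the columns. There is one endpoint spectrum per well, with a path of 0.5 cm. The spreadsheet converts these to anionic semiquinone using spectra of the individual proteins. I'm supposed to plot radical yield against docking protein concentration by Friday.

What bothers me is that the bound fraction rises across the plate. If the complexed radical absorbs less, my calibration drifts along the very axis I'm plotting, and a growing yield could look level or even fall. The error is ΔA/(Δε × path). Taking Δε as 6 mM⁻¹ cm⁻¹, a loss of only 0.03 in these wells would conceal 10 μM.

So I need another plate. I'll bring the flavoprotein to its highest 377 nm absorbance with dithionite, dispense it into the same docking protein series without extra reductant, and subtract the separate spectra, allowing for dilution. Any deficit needs an electron paramagnetic resonance (EPR) check, since I might simply have lost radical. With only one protein pair as precedent, I can't assume there will be a deficit at all.

For the yields themselves, I'll freeze matched reactions containing zero, intermediate and maximal docking protein, plus a resting blank. I'll record EPR at the same nonsaturating settings and convert double integrals with a known spin standard. If the spreadsheet disagrees, the plot gets the EPR numbers.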